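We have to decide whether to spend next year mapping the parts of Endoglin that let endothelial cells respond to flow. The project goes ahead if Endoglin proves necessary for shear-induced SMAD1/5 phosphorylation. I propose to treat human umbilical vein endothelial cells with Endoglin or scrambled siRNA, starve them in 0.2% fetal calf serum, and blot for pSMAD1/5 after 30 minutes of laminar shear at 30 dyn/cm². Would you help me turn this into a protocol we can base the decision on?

A quick blot from that design would make a conditional requirement look general. Knockdown lowers pSMAD1/5 in starved cells, but in 20% serum the 30-minute effect is undetectable, and at 24 hours knockdown raises the signal markedly. Your most important changes are to feed the cells and harvest twice.

1. Prepare both siRNA groups and verify Endoglin depletion.
2. Make your principal medium 20% fetal calf serum with 50 µg/mL endothelial cell growth supplement.
3. Shear both groups for 30 minutes in that medium, in 0.2% serum, and in 0.2% serum with about 1 ng/mL BMP9. Starvation medium typically holds only 1–30 pg/mL BMP9, below the roughly 50 pg/mL that half-activates the receptor ALK1. Endoglin might matter mainly when ligand is scarce, though that is still a hypothesis.
4. Run both groups for 24 hours in the principal medium, with and without flow. Build up to 30 dyn/cm² over 2.5 hours first.
5. Blot for pSMAD1/5, normalize to loading, and compare knockdown with scrambled within each condition, using independent transfections as replicates.
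6. Interpret the early samples. If BMP9 removes the deficit, control ligand dose from then on. If only 20% serum removes it, stay with full medium.
7. Interpret the late samples. Attribute the rise to flow only if it exceeds any rise in static cells, since longer depletion alone might produce it.

Is this certain to settle whether Endoglin is needed? No. It will expose a dependence on medium or timing, but a blot showing no difference can miss a small effect, and the Endoglin that survives siRNA may be enough for signaling. You won't have shown what a complete knockout does.

Commit the year on the premise of a general acute requirement only if the deficit survives all three media. Otherwise, rewrite the project around when Endoglin supports the signal and when it restrains it.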